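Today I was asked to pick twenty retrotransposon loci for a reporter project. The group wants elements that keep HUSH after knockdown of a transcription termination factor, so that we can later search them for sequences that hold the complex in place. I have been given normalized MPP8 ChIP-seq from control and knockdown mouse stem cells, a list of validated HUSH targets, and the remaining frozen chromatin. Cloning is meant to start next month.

If I rank by retained MPP8, I may clone elements that have lost HUSH. MPP8 also binds independently of it, notably at TRIM28-bound LTRs, and both kinds of binding can share a validated target. I therefore need TASOR, the defining subunit, profiled in control and knockdown cells first. I will split loci by TRIM28 occupancy, calculate log2(knockdown/control) for each protein, and choose those that keep TASOR. Wherever TASOR falls and MPP8 rises, I will score HUSH as lost. Until then, TRIM28-bound candidates stay unresolved and off the cloning list.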